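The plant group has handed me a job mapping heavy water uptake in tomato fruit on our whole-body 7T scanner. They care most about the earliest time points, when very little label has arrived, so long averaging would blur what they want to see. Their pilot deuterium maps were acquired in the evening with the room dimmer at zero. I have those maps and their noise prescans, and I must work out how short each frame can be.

Before fixing the frame length, I should check whether that noise is avoidable. A dimmer at zero can leave lighting supplies running, so bright and dark scans could share interference. Once facilities confirm that it is safe, I'll switch off the lighting breaker, possibly in the technical room, for my reference. With loading and receiver settings unchanged, I'll alternate noise-only scans between lit, dimmed to zero and isolated. A standard deviation R times the isolated value makes frames R² times longer. There may be no gain here, but if isolation is repeatably quieter, we'll scan that way.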